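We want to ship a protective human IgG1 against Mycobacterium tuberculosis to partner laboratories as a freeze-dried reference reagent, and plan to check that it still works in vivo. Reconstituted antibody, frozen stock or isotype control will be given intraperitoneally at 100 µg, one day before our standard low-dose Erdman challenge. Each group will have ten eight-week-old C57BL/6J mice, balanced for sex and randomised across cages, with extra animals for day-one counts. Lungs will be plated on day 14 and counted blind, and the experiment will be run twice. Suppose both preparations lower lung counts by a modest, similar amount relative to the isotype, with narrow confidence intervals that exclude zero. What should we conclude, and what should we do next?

That result would support the conclusion that the antibody remains active in vivo after freeze-drying. A modest reduction is plausible for passive antibody against tuberculosis, and randomisation, day-one counts, blinding and repetition make cage effects or uneven inocula poor explanations. Mouse responses to human IgG could shorten exposure, but would hardly create protection. Day 14 captures early bacterial control, which is enough for this check, although it says little about lasting benefit.

The two active preparations presumably come from one production lot, while the isotype comes from another. Endotoxin in that lot could stimulate innate defences and lower counts in both arms. I consider this unlikely to explain the result for an antibody already established as protective, and the ordinary lot records should settle it. Likewise, the reconstituted material may contain stabilisers that the isotype lacks, but protection by the frozen stock shows that the effect does not depend on the drying formulation.

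The comparison with frozen stock is more open to overreading. Equal protein masses need not contain equal amounts of functional antibody, since drying can leave some aggregated or inactive. If 100 µg lies on the plateau of the dose response, a vial that had lost half its activity could still give the same lung counts, however narrow the intervals. I cannot tell from one dose whether you are on that plateau, but the risk matters for a reference reagent that partners will dilute and compare against.

Conclude that the freeze-dried antibody retains early protective activity at 100 µg in this model, and report the direct difference between preparations with its confidence interval. Before assigning a potency, titrate antigen binding from reconstituted vials alongside the frozen stock. If the curves agree within your assay's normal variation, ship it with both results on the data sheet, without further mouse experiments.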